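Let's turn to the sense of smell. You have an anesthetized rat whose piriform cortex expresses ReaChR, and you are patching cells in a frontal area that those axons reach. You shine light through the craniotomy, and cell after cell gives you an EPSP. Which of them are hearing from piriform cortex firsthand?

Your slice training says tetrodotoxin plus 4-aminopyridine. Leave out that second drug, which is a convulsant. In vivo, with strong light, about 20 milliwatts, direct EPSPs survive tetrodotoxin alone while indirect ones disappear. Put one millimolar on the surface, yes, millimolar, check that the cell cannot spike, and flash again. After about fifteen cells, find the pre-drug latency dividing the two groups, likely near five milliseconds. If it divides them cleanly, keep the light fixed and classify by timing thereafter. This is established only in mouse motor cortex, so test a known connection first.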